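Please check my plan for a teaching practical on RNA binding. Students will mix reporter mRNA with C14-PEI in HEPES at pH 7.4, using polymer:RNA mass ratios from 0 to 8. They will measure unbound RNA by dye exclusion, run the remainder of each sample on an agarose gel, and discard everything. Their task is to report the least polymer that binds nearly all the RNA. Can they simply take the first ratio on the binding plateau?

Yes, they can. The lowest binding ratio becomes a poor choice when it is used to select a preparation for cells. In adherent lung cancer lines, C14-PEI mixed at ratio 4 and pH 7.4 forms micron-sized aggregates that bind the RNA well but give lower viability and brighter expression than ratio 8.

Your samples end in a dye assay and a gel. No cells receive them, so there is no toxicity or expression to misjudge. RNA held in an aggregate is still bound, and binding is all that the students are asked to report.

Have them keep RNA concentration, volume and incubation time constant, and include a buffer blank, an RNA-only sample and polymer-only blanks. After subtracting the appropriate blanks, they can estimate the bound fraction as one minus the sample fluorescence divided by the RNA-only fluorescence. They should plot this against ratio and confirm that the free RNA band disappears from the gel over the same range.

Run the practical as written, and accept the first ratio on the plateau as the answer.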